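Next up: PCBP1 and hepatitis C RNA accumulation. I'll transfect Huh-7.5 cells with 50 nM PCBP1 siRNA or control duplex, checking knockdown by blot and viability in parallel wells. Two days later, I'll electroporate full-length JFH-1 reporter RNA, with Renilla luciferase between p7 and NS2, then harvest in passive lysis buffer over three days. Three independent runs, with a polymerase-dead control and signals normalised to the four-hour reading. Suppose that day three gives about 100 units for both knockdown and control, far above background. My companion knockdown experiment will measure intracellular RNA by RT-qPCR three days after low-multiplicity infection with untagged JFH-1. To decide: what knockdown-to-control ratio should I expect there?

I am tempted to carry a ratio of one across, so I need to check what each component does to the virus. The duplex and transfection reagent are matched by the control, the blot and viability checks cover knockdown and toxicity, and passive lysis should treat both arms alike. Normalising at four hours corrects for delivery but also cancels any early translation effect, which I can check in the raw readings.

The luciferase gene does more than report. It adds roughly a kilobase to a 9.7 kb genome, beside p7 and NS2, which organise assembly. Such insertions can preserve replication while reducing infectious output, and JFH-1 is already a modest producer. Electroporation also bypasses entry and loads many cells at once. My 100 units will therefore mostly reflect translation and replication in the cells originally loaded, with little contribution from packaging or spread.

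Is that difference big enough to matter? After low-multiplicity infection, three days allows further rounds of entry, assembly and release, so those steps can substantially affect total RNA. PCBP1 binds the viral RNA and could plausibly influence whether genomes stay in the replicating pool or are packaged. If knockdown promoted export, RNA per infected cell could fall even as extracellular virus rose, with extra spread offsetting some of the loss. If it hindered virion production, total RNA would fall through reduced spread. A twofold change could readily coexist with a flat reporter result.

So I cannot take 1.0 as the prediction, and the actual ratio needs the infection experiment. The reporter supports only the absence of a large effect on replication itself, and I would expect a ratio near one only if PCBP1 also leaves entry, assembly and release alone. I would measure extracellular RNA, infectious titre and the fraction of infected cells alongside intracellular RNA, and would not read a difference as contradicting the luciferase result.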